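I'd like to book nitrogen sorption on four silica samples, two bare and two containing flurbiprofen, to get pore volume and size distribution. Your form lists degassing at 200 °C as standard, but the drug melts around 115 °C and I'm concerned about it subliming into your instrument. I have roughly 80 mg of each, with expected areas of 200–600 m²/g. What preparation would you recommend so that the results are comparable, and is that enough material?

Please don't use 200 °C. I'd degas all four under vacuum at 30–35 °C for about 24 hours, on a separate station with a cold trap, and note the drug on the form. Dry off any loading solvent beforehand. Weigh before and after, and assay the drug afterwards if the loss exceeds the expected moisture. Sublimation during the measurement at 77 K isn't a concern.

Your 80 mg gives 16–48 m² per tube, which is enough, so use it all and request full adsorption and desorption isotherms with the same pore model throughout.

Mild degassing leaves a little water, so rerun one bare sample after 200 °C to gauge the effect. Compare results per gram of silica, since the drug's mass alone lowers the apparent pore volume.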